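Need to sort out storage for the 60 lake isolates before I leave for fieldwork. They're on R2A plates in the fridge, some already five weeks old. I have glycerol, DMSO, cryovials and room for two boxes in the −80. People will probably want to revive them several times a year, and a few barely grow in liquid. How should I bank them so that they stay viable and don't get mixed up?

Freeze them all now as duplicate glycerol stocks at −80°C, with a working box and an untouched master box, ideally in separate freezers.

- Restreak old or mixed plates from single colonies. If time is short, freeze what's there too and purify later.
- Skip liquid culture. Scrape fresh growth into R2A broth with 15 to 20% sterile glycerol until milky, using 1 mL per vial.
- Handle one isolate at a time. Put freezer-proof IDs on vials and caps, match positions between boxes, and share a map with colony photos.
- Test revival before leaving, and keep the plates until then. Try 5 to 10% DMSO for any failures.

Tell users to keep vials on dry ice and scrape a little onto R2A without thawing, allowing two weeks for slow growers.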